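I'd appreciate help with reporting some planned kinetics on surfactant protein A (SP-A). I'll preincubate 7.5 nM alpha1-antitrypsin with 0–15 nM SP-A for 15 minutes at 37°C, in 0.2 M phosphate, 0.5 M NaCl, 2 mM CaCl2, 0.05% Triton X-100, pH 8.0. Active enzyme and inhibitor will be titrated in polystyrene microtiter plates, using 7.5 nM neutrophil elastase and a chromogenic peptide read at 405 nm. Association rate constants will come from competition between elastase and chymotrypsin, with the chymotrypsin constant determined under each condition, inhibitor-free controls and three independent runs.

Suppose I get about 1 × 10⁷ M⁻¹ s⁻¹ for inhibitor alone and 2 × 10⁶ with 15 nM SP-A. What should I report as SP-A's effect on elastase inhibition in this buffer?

Let's go through what these proteins touch, starting with the polystyrene. At nanomolar concentrations, bare plastic can take up a substantial share of a protein. But we have 0.05% Triton, above its critical micelle concentration, to block hydrophobic adsorption, and 0.5 M salt to keep cationic elastase off surfaces. We also titrate active enzyme and inhibitor in the plates. To fake a fivefold change, we would need a large, SP-A-dependent loss that escaped those titrations, which is unlikely. If anything, added protein tends to block the plastic.

Next we have SP-A itself, which might affect the chromogenic reaction or our reference enzyme. The inhibitor-free controls reveal direct effects on enzyme activity, and measuring the chymotrypsin constant under each condition stops a shifting reference from being misassigned to elastase.

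Then there is the buffer. With 0.2 M phosphate at pH 8, we cannot expect 2 mM calcium to stay free, and some calcium phosphate will probably precipitate. That matters for claims about SP-A's calcium dependence, so we should describe the calcium as added. However, both arms share this buffer, and a steady haze does not change an absorbance slope, so it is unlikely to manufacture the difference.

We can report that 15 nM SP-A lowers the apparent association rate constant of alpha1-antitrypsin with elastase about fivefold, from 1 × 10⁷ to 2 × 10⁶ M⁻¹ s⁻¹, an 80% reduction under the stated conditions. This describes slower inhibition, while the titrations separately tell us whether inhibitory capacity also falls.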